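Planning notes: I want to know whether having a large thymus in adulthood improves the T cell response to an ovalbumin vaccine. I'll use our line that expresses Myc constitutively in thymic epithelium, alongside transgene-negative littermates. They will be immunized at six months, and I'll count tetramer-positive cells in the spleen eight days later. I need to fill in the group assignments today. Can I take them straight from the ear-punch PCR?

Assign the groups by genotype, straight from the PCR. That works for this line.

I paused because there is a similar experiment in which it would mislead me. When β5t-driven Myc is switched on with a two-week doxycycline pulse in aging mice, only about a third regrow the thymus. The others stay as small as aged controls despite similar reporter labeling, so pooling the carriers waters down the benefit of regrowth. For that job I would induce at least three times the responders I needed and sort them by calibrated ultrasound before any challenge.

My mice express Myc constitutively, though. Involution is prevented from the outset, so there is no shrunken organ that has to grow back. I have no reason to triple the cohort or book imaging.

The calendar does need attention, since these mice die by 9–12 months, and I'll keep the harvest at six months as planned. I'll balance sexes and litters, immunize both groups on the same day, and compare carriers with noncarriers.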